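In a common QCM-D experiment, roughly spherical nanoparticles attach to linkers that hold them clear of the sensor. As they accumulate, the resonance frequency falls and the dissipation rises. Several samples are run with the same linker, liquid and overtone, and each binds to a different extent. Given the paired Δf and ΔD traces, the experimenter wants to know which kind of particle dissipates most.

Begin with how each signal depends on area coverage θ.

1. Every added particle shifts the frequency by about the same amount, so |Δf| = kθ.

2. Dissipation depends on the flow around each particle, which even distant neighbors alter. Approximately, ΔD = cθ^0.85. This exponent is an empirical input to the derivation.

3. Divide the signals. The acoustic ratio is ΔD/|Δf| = (c/k)θ^−0.15. Doubling coverage lowers it by about 10%, and every tenfold decrease raises it by about 40%. It never settles within experimental reach. A straight line extended to zero therefore gives an intercept set by the fitting window, with nearly the bias of an endpoint ratio.

4. Eliminate the unknown coverage by inserting θ = |Δf|/k into step 2. This yields ΔD = a|Δf|^0.85, where a = c/k^0.85. Because θ has dropped out, a is the quantity to compare.

5. Take logarithms to obtain ln ΔD = ln a + β ln |Δf|, with β near 0.85. An additive offset would bend this line, so zero both traces just before binding. Discard points dominated by noise or drift, and bin the rest to avoid overweighting the plateau.

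6. The units of a depend on β, so all samples need one exponent. Fit the slopes separately as a check, then adopt 0.85 or a better-supported common value. If none exists, compare ΔD at equal |Δf|.

7. With β fixed, least squares gives ln a = mean(ln ΔD − β ln |Δf|). Verify that ΔD/|Δf|^β is level and that a survives restriction to a common window. State the exponent, units and range.

Size, linker length and medium also affect a, so match them before inferring softness. Step 2 is best supported near 35 MHz for radii of 25–100 nm, coverages of 0.03–0.5 and gaps above roughly 10 nm. Elsewhere, measure the slope first. Directly adsorbed particles still call for linear extrapolation at low coverage.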